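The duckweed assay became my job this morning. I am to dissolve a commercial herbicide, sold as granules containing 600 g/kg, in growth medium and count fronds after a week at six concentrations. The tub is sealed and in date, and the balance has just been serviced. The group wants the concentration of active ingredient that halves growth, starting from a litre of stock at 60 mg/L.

Weighing out 100 mg looks like the whole task, but it assumes that the granules really contain 600 g/kg. Commercial products can miss their stated content by tens of percent in either direction. Every flask would inherit that error from the stock, giving me a smooth curve in the wrong place. Strong granules would exaggerate toxicity, and weak ones would understate it. There is too little evidence to predict this particular tub.

First, then, I need three representative portions analysed by validated chromatography against a certified standard. I will check recovery and replicate agreement, and repeat anything odd. The mass for my stock, in mg, is 60 × 1000 ÷ measured content in g/kg. Should the content be 750, I would weigh 80 mg.

I also need the test solutions analysed, since settling, breakdown or a dilution slip could change them. There is no spray deposit to measure here, so I will fit growth against measured concentration in the medium. If analysis is delayed, I will freeze aliquots beside spiked stability controls.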